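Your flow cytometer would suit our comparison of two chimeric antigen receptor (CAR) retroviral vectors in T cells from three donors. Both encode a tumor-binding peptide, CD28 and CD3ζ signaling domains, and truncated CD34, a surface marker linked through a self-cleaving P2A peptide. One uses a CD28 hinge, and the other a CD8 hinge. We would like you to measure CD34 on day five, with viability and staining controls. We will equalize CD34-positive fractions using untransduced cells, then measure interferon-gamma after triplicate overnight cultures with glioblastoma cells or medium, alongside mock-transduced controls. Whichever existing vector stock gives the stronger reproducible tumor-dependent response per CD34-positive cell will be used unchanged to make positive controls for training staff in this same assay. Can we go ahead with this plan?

Antibody fluorescence on day five will tell us which live cells carry surface CD34. Because P2A yields separate proteins from one transcript, that is good evidence of transduction and translation, but the CAR must still fold, reach the membrane and stay there. A hinge can affect all three, so equal CD34-positive fractions need not mean equal surface CAR. A stronger interferon-gamma response could therefore reflect more receptor, better signaling or more vector copies per cell.

Would that ambiguity change our choice? It would matter if we were claiming that one hinge signals better per receptor. Here we are choosing an existing stock to use unchanged in the same assay. Any advantage in expression belongs to that stock and should carry into the training controls, so response per CD34-positive cell measures what we need.

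Interferon-gamma could also appear without CAR recognition of the tumor. Signaling in the absence of antigen would show up in the medium wells, while donor T cells reacting to the glioblastoma cells on their own would show up in the mock-transduced cultures. Both are covered. Adding untransduced cells raises a related question, since one preparation will receive more than the other. After equalization, though, both have the same proportions of marked and unmarked cells, so equal plating gives equal numbers of transduced effectors, and the mock cultures indicate how much the remainder contributes.

That leaves variation between donors. Triplicates capture well-to-well noise, so we have three biological comparisons, which is too few to establish a subtle advantage. However, comparing the vectors within each donor removes much of the variation in overall responsiveness, and a large, consistent difference should be visible. If both respond well and are close enough for us to misrank them, either would serve as a positive control.

We can be confident that this comparison supports the choice being made. Let's go ahead as planned, with CD34 measured on day five alongside the viability and staining controls.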